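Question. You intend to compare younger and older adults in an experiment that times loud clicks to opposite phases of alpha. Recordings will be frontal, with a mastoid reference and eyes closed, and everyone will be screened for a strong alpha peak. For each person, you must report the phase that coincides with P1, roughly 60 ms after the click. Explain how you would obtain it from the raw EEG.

Model answer. Weak alpha in older people might seem the chief obstacle, but screening deals with that.

The harder problem is that the time of interest sits at the leading edge of a response. Phase must be calculated over a stretch of signal, and if that stretch extends into the future, a response shared by two conditions can draw both toward its own angle.

A zero-phase alpha filter combines some 200 ms of earlier and later signal, including the large waves after P1. It would tend to understate the separation, more so in people whose responses are large relative to their alpha. A difference in response size could then pass for an age difference in targeting.

With such a filter, conditions opposite at onset can seem about 40° apart at P1, compared with about 170° causally, probably because later activity leaks back. Verifying onset phases does not prevent this, and seeing it does not imply mistimed clicks.

I would therefore measure each person's alpha frequency f from an eyes-closed spectrum with the 1/f trend removed, and P1 latency from random-phase clicks with eyes open. I would Fourier transform a raw window ending at that latency, zero the negative frequencies, double the positive ones, and multiply by the complex response of a causal 0.75f to 1.25f filter. After inversion, the last sample's angle gives the phase to report, understood as where the prior rhythm was heading. I would assess targeting separately, with windows ending at onset.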